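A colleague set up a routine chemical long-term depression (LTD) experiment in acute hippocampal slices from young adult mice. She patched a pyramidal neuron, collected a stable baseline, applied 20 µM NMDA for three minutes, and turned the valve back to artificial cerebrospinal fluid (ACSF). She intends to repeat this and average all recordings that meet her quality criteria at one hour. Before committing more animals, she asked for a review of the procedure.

The dose is reasonable, but the ending needs to change. With washout alone, some neurons in this preparation depolarize and never come back. The likely cause is residual NMDA acting on receptors whose magnesium block has been relieved by depolarization. Her quality criteria would discard these as bad recordings, possibly leaving an average of unusually resistant cells.

She should go straight from NMDA to five minutes of the antagonist APV at 100 µM, and only then to ACSF. The APV needs its own primed line, with a delay matching the NMDA line. LTD still develops when the block follows induction, whereas APV present throughout prevents it. All solutions should contain 1.3 mM Mg²⁺ and 1 mM sodium ascorbate, which reportedly help cell health. Time-matched controls should receive just the APV step.

She can expect a strong depolarization followed by a lasting return to near rest. Neither the frequency of loss after washout nor each ingredient's benefit has been quantified, so she should tally unrecovered cells by group and check APV arrival if losses continue.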